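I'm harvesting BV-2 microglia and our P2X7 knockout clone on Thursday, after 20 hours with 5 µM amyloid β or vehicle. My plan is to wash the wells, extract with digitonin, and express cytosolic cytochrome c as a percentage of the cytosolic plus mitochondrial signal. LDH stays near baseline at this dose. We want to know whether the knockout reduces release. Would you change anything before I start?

Your knockout may alter export as well as release. P2X7 appears to promote cytochrome c loading into microvesicles, so washing them away could erase or flip your difference, despite baseline LDH.

Divide mitochondrial cytochrome c by a stable marker such as COX IV to get m. Compare the lines using 100 × (1 − m_amyloid/m_vehicle), each with its own vehicle wells.

Support for export is still slim, so check it on Thursday. Recover floating cells at 800 × g, pellet vesicles at 10,000 × g, and see whether vesicular and cytosolic cytochrome c gains explain the loss.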